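How many negative results are just unfinished ones? I've been reading about a TANGO2-family protein that can need hours to show the spectral signal of heme binding. A reducing agent speeds it up, possibly by supplying a preferred form of heme. Scanned as promptly as ordinary heme proteins, it would be written off.

The general point seems to be that a negative is only as good as the wait behind it.

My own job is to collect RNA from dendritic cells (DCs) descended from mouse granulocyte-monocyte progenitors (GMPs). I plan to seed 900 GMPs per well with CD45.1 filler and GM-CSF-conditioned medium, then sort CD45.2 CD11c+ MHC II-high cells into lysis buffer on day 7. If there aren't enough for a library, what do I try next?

I've taken my stopping time from precursors other than the ones I'm using. If mine simply work more slowly, stopping then will hide most of what they can do. The sort would be my hasty scan, and I'd wrongly decide that GMPs make too few DCs to sequence. Extra GM-CSF is unlikely to hurry things along as the reducing agent does, since raising it above roughly 10 ng/mL reportedly leaves the timing alone.

Day 7 belongs to monocyte-dendritic cell progenitors, whose DCs have peaked by then. GMP-derived DCs peak after the second week, so a retry on day 9 would still be early. I'll set up a three-week culture, feed it by half-medium changes every three to four days, and sort at days 16–21. I'll gate out the MHC II-intermediate precursors, and confirm that the donor DCs are mostly CD32b-positive before making libraries.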